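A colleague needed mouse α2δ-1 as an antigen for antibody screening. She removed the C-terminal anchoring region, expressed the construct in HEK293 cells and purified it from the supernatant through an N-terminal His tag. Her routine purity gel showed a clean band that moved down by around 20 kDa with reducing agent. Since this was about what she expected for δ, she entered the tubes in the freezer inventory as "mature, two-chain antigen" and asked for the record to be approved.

**Review:** The gel supports purity, but it cannot support "two-chain". The corresponding human construct shows an equally convincing drop while mostly uncleaved. Hers may do so too, although the evidence comes from human and porcine proteins and the mouse version needs its own test.

She should first find out whether δ is still in the reduced main band. Her His tag cannot tell her, so she needs a δ-specific blot of reduced and unreduced antigen, with small products retained. A strongly labelled large band and little signal around 25 kDa after reduction would point to mostly single-chain material.

She should also treat a portion with 10 mM DTT overnight at 4 °C, desalt it, and compare it with untreated antigen by linear MALDI-TOF in sinapinic acid. Near-identical masses would support that reading, whereas cleavage would remove her construct's calculated δ mass plus glycans. Conflicting findings call for a repeat under denaturing conditions.

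Meanwhile, the inventory should give both apparent sizes and read "processing not established".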